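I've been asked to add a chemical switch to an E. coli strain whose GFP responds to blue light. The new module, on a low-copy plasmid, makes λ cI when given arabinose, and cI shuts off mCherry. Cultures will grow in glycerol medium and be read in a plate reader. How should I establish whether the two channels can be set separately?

The new module has a middle layer that I won't see, and it moves opposite to the output. With such a design, a dark reporter means a cell full of repressor, so guessing interference from brightness could point me the wrong way.

My cI will peak with arabinose, just as mCherry falls. If I thought only about ribosomes, I'd expect GFP to recover then. But a light-driven cI inverter can depress a partner with no designed cI site when its own output is off. Nobody knows how, and with chemical induction I can only suspect the same.

I'll list expected cI at each arabinose dose, then cross those doses with several blue intensities, including zero for both. At fixed blue, I'll divide background-corrected GFP per OD without arabinose by that with it. A ratio above one would suggest repressor-associated suppression, while one near unity could hide cancellation by burden. Then I'll repeat with the arabinose promoter driving mCherry directly. If the dip under arabinose disappears, the inverter is implicated.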